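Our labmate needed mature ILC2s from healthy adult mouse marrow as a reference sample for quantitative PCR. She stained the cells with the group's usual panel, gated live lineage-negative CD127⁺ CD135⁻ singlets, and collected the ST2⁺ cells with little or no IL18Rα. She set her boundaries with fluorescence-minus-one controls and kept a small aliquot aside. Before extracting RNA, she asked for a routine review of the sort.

She should keep the gates as drawn and proceed with the extraction. Selecting for low IL18Rα is a mistake when the goal is to recover ILC2-committed precursors, because those cells retain the receptor throughout their ST2-negative stages. Her target is the mature ST2⁺ population. IL18Rα is lost after ST2 appears, so her gate selects for the maturity she wants in a reference sample.

The remaining choices also fit that purpose. The lineage and CD127 gates remove most unrelated marrow cells, and requiring ST2 excludes both uncommitted progenitors and committed precursors. Some ST2⁺ ILC2s still express IL18Rα and will have been left behind, but she is making no claim about total ILC2 numbers, so their omission does no harm.

The ordinary checks are sufficient. She can run the reserved aliquot to confirm purity, note the number of cells collected, and use an extraction method suited to a small input. Labeling the RNA with the full sorting phenotype will let later users know exactly which ILC2s it represents.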